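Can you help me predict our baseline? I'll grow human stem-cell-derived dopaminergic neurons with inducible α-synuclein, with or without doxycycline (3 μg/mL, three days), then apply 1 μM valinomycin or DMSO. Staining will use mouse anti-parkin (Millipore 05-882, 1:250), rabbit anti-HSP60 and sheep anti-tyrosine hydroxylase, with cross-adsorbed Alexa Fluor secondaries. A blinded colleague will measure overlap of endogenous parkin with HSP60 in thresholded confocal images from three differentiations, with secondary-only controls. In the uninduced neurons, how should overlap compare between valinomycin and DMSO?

I start from what valinomycin does. It carries potassium across the inner mitochondrial membrane, and 1 μM should comfortably collapse the potential. PINK1 then accumulates on the outer membrane and phosphorylates ubiquitin, which recruits parkin from the cytosol. Uninduced dopaminergic neurons should have this pathway intact. HSP60 is in the matrix, but at confocal resolution it will overlap with parkin on the mitochondrial surface.

Could the antibody be recognising something else on depolarized mitochondria? Secondary-only controls wouldn't tell me, and endogenous parkin is scarce enough for some of the staining to be background. To create a false increase, though, the off-target antigen would have to appear or concentrate on mitochondria specifically after depolarization. I see nothing here that points to such an antigen, whereas parkin is expected to do exactly that. Ordinary background would be present in both conditions and mostly dilute the difference. Parkin-deficient cells would formally establish specificity, but this possibility doesn't change my prediction.

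I also wonder whether recruitment will be large enough to see. Neurons with endogenous parkin generally respond more slowly and less dramatically than cell lines overexpressing it, and the exposure time isn't given. A treatment lasting minutes might show little, while a very long one could bring mitochondrial loss and cell damage. Several hours of strong depolarization should leave a workable window, particularly in cell bodies, so I read this as a limit on the size of the effect.

I therefore expect parkin–HSP60 overlap to be higher with valinomycin than with DMSO in the uninduced neurons. DMSO should give mostly diffuse parkin with low but nonzero overlap, and valinomycin should give a partial shift into puncta on fragmented mitochondria. I would measure the fraction of parkin signal within the HSP60 mask in tyrosine hydroxylase-positive cells, and use that increase as the baseline for the doxycycline comparison.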